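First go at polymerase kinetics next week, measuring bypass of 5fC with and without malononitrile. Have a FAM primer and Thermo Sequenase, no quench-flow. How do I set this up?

Use steady-state single-nucleotide insertion, which you can time by hand.

1. Anneal the primer, ending just before the site, to 1.5 equivalents of C, 5fC or labelled 5fC template.
2. Start with 100 nM duplex at 55 °C, primer permitting. Titrate enzyme to keep extension linear and below 20% over 1 to 5 minutes.
3. Test dGTP and dATP separately, since the adduct templates both, at eight concentrations spanning roughly 0.05 to 500 µM.
4. Quench in two volumes of formamide containing 20 mM EDTA and run 20% denaturing PAGE.
5. Fit triplicate rates to Michaelis-Menten and compare Vmax/Km, normalised for enzyme amount.

Add a time course with all four dNTPs to catch stalling after insertion. Near pH 7, this enzyme pauses after inserting A opposite the adduct, so at that pH also try 37.5 µM dATP with 150 µM dGTP for cleaner read-through. Confirm complete labelling by mass spectrometry first, because leftover 5fC inflates G insertion.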